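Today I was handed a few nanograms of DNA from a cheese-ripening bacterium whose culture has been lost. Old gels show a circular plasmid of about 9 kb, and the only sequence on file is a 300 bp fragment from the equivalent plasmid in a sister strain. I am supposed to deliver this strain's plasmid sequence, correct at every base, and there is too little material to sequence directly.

My instinct is to prime outward, back to back, but I would then report about 50 bases of the sister strain's sequence from my own oligos. Instead I will face the primers inward, 5′ ends about 130 bp apart, and use PrimeSTAR GXL. The short product should not swamp the reaction, and I expect a second band containing the circle plus 130 bp. I will purify and sequence that, calling each primer site from its internal copy, using reads that pass the primer's 5′ end. Mismatch recovery there is untested, so I will check with flanking primers.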